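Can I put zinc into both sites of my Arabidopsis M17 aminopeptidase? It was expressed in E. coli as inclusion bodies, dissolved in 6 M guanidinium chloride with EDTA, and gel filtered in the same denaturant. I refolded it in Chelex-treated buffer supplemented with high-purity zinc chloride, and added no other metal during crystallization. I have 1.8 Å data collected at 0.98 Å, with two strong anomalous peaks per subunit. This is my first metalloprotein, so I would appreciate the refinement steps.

Yes, zinc is the right model. The time to doubt the added metal is when an enzyme like this is purified in its folded state. It can then carry manganese from the host through EDTA treatment, and because manganese looks much like zinc near 1 Å, you need fluorescence and data across the zinc edge to decide. Your protein was unfolded and separated from small molecules while still denatured. No binding site remained to carry a host ion, and the sites formed afresh with only zinc on offer. Ordinary refinement will do.

1. Finish most of the protein model first, paying attention to the aspartate, glutamate and lysine side chains around the metals. Remove any waters that automatic building placed in the two peaks.

2. Calculate an anomalous difference map with the model phases, and put a zinc ion at each active-site maximum. Inspect every subunit individually.

3. Refine using zinc scattering factors appropriate to 0.98 Å, where f″ is about 2.5 electrons. Keep Friedel mates separate if you refine against the anomalous data.

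4. Apply gentle distance restraints, about 2.0–2.1 Å for Zn–O. Avoid forcing ideal angles, since carboxylates in two-metal sites often bind unevenly.

5. Compare each zinc's B-factor with those of its ligand atoms. If one is much higher, or sits in negative difference density, refine that ion's occupancy on its own. The two sites need not be equally full, especially if the drop contains a chelator such as citrate.

6. Add a bridging water and other solvent where the map supports them. Refine again, and confirm that the residual density around the metals is flat.

In your methods section, describe the refolding and the zinc supplement, since these justify the assignment. Present the structure as the zinc-reconstituted enzyme. Which metal it uses in the plant is a separate question.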